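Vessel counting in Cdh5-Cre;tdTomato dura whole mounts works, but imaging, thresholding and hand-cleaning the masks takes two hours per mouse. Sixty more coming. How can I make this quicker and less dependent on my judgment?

I would train one pixel classifier, lock its settings and batch-process everything blind. Your hand-cleaned masks give you a ready-made validation set, provided they contain only vessels.

1. Stain two or three duras for CD31 and PGP9.5. Constitutive Cdh5-Cre (at least JAX 033055) can label sensory neurons, though whether that includes the dura's trigeminal supply is uncertain. Thin tdTomato strands with PGP9.5 but no CD31 are axons and would inflate vessel length.
2. Image less. Take four to six fields per mouse at fixed positions relative to the sinuses and middle meningeal artery. A 10x objective, 1 to 2 µm pixels and roughly 5 µm steps usually suffice. Keep settings constant and make maximum projections.
3. Train ilastik on 10 to 15 images spanning your groups, including ugly ones. Label vessels, background and nonvascular cells separately, because constitutive Cdh5-Cre can label dural macrophages, which may explain much of your cleaning.
4. Use a Fiji macro to apply one probability threshold, remove small round objects, skeletonize and prune short spurs.
5. Report vessel length per tissue area and area fraction, which tolerate small mask breaks better than counts do.
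6. Compare against about ten manual masks from mice not used in training, checking that errors are similar across groups.
7. Review coded overlays, rejecting folds and tears by written rules instead of retouching.

Expect a day or two of setup after the test stain, then perhaps 20 to 30 minutes of hands-on time per mouse. AngioTool is simpler if your images are already clean. If axons are labeled, or labeled cells hugging vessels defeat the classifier, stain for CD31 and segment that instead, but decide before the sixty arrive so all are treated alike.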